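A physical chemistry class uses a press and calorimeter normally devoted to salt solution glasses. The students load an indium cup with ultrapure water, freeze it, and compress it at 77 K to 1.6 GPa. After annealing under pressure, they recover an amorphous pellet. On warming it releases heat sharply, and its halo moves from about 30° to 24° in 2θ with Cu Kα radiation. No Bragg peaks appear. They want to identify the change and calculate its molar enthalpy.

Begin with the origin of each signal. A halo at angle 2θ corresponds to Q = 4π sin θ/λ. With λ = 1.54 Å, Q falls from about 2.1 to 1.7 Å⁻¹, as expected when water's network opens. The absence of Bragg peaks excludes substantial crystallization as the heat source.

In a concentrated solution, similar signals can arise because a solute-dominated glass softens and relaxes near water's transition temperature. One must then compare the glass transitions of the dense and expanded states. This cup held only water, so no such glass can form, and the usual assignment applies. High-density amorphous ice has converted to low-density amorphous ice.

The calorimeter records the released power P above its baseline. At heating rate q, in kelvins per second, dt = dT/q. For n moles, it follows that ΔH = −∫P dT/(nq). The students should integrate only the first exotherm and expect a release of roughly half a kilojoule per mole.

Findings vary between laboratories, especially for solutions, so they should check their value against similarly annealed pure ice.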